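When does a little progress count as success? I've been reading about fly larvae that can't make enough moulting hormone. Extra cholesterol can get them through one moult, probably using residual enzyme activity, although they stall afterwards. Calling that rescue misplaces the defect. More generally, a treatment can improve an early milestone without delivering the final result.

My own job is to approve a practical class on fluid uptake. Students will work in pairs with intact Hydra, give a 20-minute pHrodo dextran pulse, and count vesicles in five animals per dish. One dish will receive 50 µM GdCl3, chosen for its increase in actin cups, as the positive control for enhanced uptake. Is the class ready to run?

That control was chosen at one milestone and will be judged at a later one, so its performance may be overpromised. Extra cups are my single moult, and filled vesicles are my completed development. Students would probably see similar counts in both dishes and blame their technique.

I'll change the plan. In intact Hydra this dose gives many more cups, but no detectable increase in filled macropinosomes with this pulse, and I can't say why. I'll drop the positive-control label and set animal numbers for both dishes from the untreated vesicle yield. Any replacement must first increase retained dextran in a pilot run alongside controls.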